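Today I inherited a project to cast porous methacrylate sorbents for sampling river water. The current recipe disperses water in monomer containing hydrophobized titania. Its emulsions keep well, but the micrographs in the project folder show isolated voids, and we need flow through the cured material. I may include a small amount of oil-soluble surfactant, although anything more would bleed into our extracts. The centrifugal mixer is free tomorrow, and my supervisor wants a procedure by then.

The telling detail is that a small surfactant dose must work alongside particles that already stabilize the droplets. If I simply weigh everything into the monomer together, the surfactant may change how the titania wets and cost me the emulsion. If I stir it into the finished emulsion, too little may penetrate the particle shells to open them.

I will disperse the titania and initiator without surfactant and split the water into thirds. Two portions go in first, each shaken in 25-second bursts until incorporated. Next comes the surfactant, thinned with its own mass of monomer held back from the recipe. Then I shake in the remaining water and cure. The idea is that most particles are anchored by then, while the last water offers the surfactant fresh interface. The centrifugal mixer is only for dispersing powder, since it may not emulsify this mixture.

That explanation is unproven, and experience elsewhere is uneven. For titania, I should compare early, intermediate and final addition at equal dose, then examine fracture surfaces for connecting windows.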